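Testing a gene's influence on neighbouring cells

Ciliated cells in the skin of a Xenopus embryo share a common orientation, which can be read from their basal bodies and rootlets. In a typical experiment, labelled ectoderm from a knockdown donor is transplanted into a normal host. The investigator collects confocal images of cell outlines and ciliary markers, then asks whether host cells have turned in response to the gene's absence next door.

Turning alone does not implicate the gene. In the hydrozoan Clytia, a poorly integrated graft can redirect distant cells without any candidate knockdown, possibly through strain. The evidence is limited and may not extend to frogs, so check matched control grafts.

Before viewing polarity, reconstruct cortical actin in three dimensions from uncompressed specimens. Using ungrafted skin for comparison, flag protrusions, radial rosettes and smooth borders encircled by elongated cells. Infer gene function only from flush, unflagged transplants. Analyse the remainder separately and report their frequency for each treatment.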